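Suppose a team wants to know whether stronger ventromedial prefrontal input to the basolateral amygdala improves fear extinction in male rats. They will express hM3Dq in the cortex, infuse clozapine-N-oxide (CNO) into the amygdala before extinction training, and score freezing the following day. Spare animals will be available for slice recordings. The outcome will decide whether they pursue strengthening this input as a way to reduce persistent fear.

**1. Would more freezing after CNO be grounds for dropping the idea?**

It would not be enough, because the treatment might have weakened the input. CNO at hM3Dq-expressing terminals can suppress this projection, cutting evoked excitatory currents in slices by around a third. The team could end up blaming activation for an effect of partial inhibition. Laboratories do not all get the same result, and slices do not settle what happens in a behaving rat, so the direction needs checking.

**2. What should they measure before committing the cohort?**

They should co-express channelrhodopsin and hM3Dq, prepare channelrhodopsin-only controls in the same projection, and wait about six weeks. In slices without the cortical cell bodies, they hold principal neurons at −70 mV in picrotoxin and evoke submaximal currents near 100 pA, using two light pulses 50 ms apart every 30 seconds.

After five stable baseline minutes, they apply 10 μM CNO and average the last five minutes. Percentage change is 100 × (CNO − baseline)/baseline. They also divide the second current by the first, since a smaller first current with a higher ratio suggests reduced release.

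Above all, the two kinds of slice must be interleaved and identically timed, because only a rise confined to hM3Dq slices counts as activation. If controls also change, a run with vehicle alone separates rundown from off-target drug effects.

**3. How should those recordings shape the extinction experiment?**

A receptor-specific rise supports proceeding, with the direction checked in vivo before they rely on it. Receptor expression should be crossed with drug treatment, and locomotion measured because it affects freezing scores. With flat or falling currents, optogenetic terminal stimulation is the first thing to try, followed by activation of retrogradely targeted cell bodies. Both need validation and may recruit collaterals. Until they see a rise, the team should budget for another activation method.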